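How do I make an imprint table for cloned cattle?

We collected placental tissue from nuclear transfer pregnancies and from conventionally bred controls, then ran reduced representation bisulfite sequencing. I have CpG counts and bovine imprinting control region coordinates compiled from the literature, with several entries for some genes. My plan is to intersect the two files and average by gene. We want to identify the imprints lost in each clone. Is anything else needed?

A quick intersection could label a damaged locus as unaffected or uncovered even though you sequenced it well. Compiled coordinates are approximate, and your reads come in patches. If the main patch lies between two entries for a gene, almost all the evidence gets dropped.

1. Test CpGs across the genome before selecting regions. Reasonable cutoffs are 20 or more reads in every animal, a difference of at least 25 percentage points, and q ≤ 0.01.

2. Draw each locus with its internal gaps and 1–2 kb of flanking DNA, showing nonsignificant sites too. Tally tested and hypomethylated CpGs within, between and alongside the entries. Spend most of your effort here, because this reveals what the intersection would hide.

3. Find stretches near 50% in controls that fall severely in affected clones. Placenta has plenty of partially methylated DNA and cloning can alter methylation widely, so that appearance alone does not prove imprinting.

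4. Combine entries when the CpGs separating them follow this pattern. Carry an outer boundary to the final CpG of an adjoining run that follows it across replicates. Stop when the pattern or the reads run out. A blanket margin risks averaging in unrelated sequence.

5. Lock the coordinates for all animals. Work out 100 × methylated reads / total reads per CpG, and average every site that passes the depth cutoff, regardless of significance.

6. List each alteration with old and new scores and CpG counts. Controls should stay around half methylated, and added sites should resemble those in well-annotated regions. Only now mark empty loci as unassessable.

Expect most entries to stay as they are. The approach rests on limited mouse evidence, and drawing boundaries in the animals you score can overstate loss, so check key changes in other pregnancies or with parental SNPs. These working intervals do not define the functional element, and they cannot reveal unsequenced DNA or an imprint absent from your controls.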